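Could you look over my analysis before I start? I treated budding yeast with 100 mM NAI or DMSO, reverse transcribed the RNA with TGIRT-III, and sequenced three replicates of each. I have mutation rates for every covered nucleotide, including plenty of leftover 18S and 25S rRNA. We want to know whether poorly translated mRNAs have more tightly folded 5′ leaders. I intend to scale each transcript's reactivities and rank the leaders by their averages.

Check the adenine signal before ranking anything. Adenine is usually among the strongest responders in SHAPE, but with NAI and TGIRT-III it can show the smallest rise in mutation rate. Yeast leaders tend to be A-rich, so a single scale for all four bases could put open leaders near the top of your folded list.

1. Retain nucleotides with at least 1,000 reads in both the NAI and DMSO libraries. Calculate each increase as the NAI mutation rate minus the DMSO rate.

2. Before scaling, plot cumulative distributions of treated and control rates for each base. Divide the mean increase at A by the mean at C, G and U, and see whether the three replicates agree. Provisionally expect A to come last, with no particular order among the others. The evidence comes from one protocol, using first-strand buffer with betaine, so you need your own estimate of the gap.

3. Use your rRNA reads to compare the bases at positions known to be unpaired and accessible in the ribosome. This is the most informative check. If adenines are weak even there, suspect the assay.

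4. Ask whether unpaired rRNA adenines still score above paired ones. If so, try normalizing each base separately. If not, leave adenines out of the folding constraints, since scaling them up would magnify noise. These corrections are untested precautions, so keep one only if it improves agreement with the known rRNA structure.

5. Compare leaders using 50-nucleotide windows where length permits, then repeat the ranking without adenines. Averaging reduces scatter, but an A-rich window keeps its bias.

If the relationship with translation disappears when adenines are excluded, you may have been ranking leaders by composition, and you should not yet attribute it to folding.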